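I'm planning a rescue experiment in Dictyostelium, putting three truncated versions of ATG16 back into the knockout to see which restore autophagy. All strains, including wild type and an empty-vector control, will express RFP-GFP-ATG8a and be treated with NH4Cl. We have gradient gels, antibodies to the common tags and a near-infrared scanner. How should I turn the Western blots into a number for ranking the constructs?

Best answer: You are choosing a visible product to stand for a process, so count the steps needed to make it. Any step beyond the process itself gives a true positive a way to go unseen. Phage biologists meet this when a phage reproduces in a bacterium but can't spread through agar well enough to clear a spot, and a real host gets listed as a non-host.

Your tempting choice is free GFP at 27 kDa, borrowed from single-tag assays. With a tandem tag, that needs GFP cut from RFP as well as from ATG8a. If the colours stay together, full rescue and no rescue will both score about zero.

They can stay together in NH4Cl-treated Dictyostelium, where the autophagy-dependent product runs near 54 kDa and free GFP may be undetectable. Build your number on that RFP-GFP band.

Give all strains 100 mM NH4Cl twice for two hours each, with untreated controls, and blot everything from 20 to 100 kDa. Check that the 54 kDa product and 70 kDa reporter react with both anti-GFP and anti-RFP. From background-subtracted anti-GFP signals, calculate product / (product + full-length), a reasonable comparative index. Rank each truncation by how far it moves this value from the empty-vector control towards wild type.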